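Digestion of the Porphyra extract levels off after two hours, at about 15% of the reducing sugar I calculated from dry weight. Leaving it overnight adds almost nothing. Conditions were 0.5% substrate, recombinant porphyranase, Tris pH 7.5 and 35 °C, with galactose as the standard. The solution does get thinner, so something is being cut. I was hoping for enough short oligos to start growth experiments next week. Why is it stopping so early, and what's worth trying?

Your digest is probably close to complete, and may already be usable. Against galactose, even pure disaccharides would give only about 50% of the monomer value, and water, ash, sulfate and protein all inflate the dry weight. Your 15% suggests an average of roughly seven sugars per chain or fewer, though that could hide a mixture of short oligos and resistant stretches.

The likeliest limit is that the enzyme has run out of sites. Porphyran contains agarose-like and methylated units that porphyranases cut poorly or not at all, and adding a beta-agarase should open up the agarose-like parts. Next, the extract may contain less porphyran than you assumed, which you can check by measuring galactose after acid hydrolysis. Less likely, the enzyme is dying, in which case use 25 to 30 °C, add 0.1 mg/mL BSA and dose it twice.

To tell these apart, split a finished digest into four and add fresh porphyranase, fresh substrate, beta-agarase or buffer alone. Measure after two hours, subtracting blanks for each addition. A rise with porphyranase points to enzyme loss, while a rise with substrate but not porphyranase means the sites were exhausted. A rise with agarase tells you to use both enzymes. Run the samples on TLC or carbohydrate PAGE too, to see the actual sizes.

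For next week, I'd scale up now at 1% substrate, overnight, with agarase if it helps. Heat for ten minutes at 95 °C, spin, and collect what passes through a rinsed 3 kDa filter. Digest in dilute phosphate or ammonium bicarbonate, which freeze-drying largely removes, to keep Tris out of your cultures. Desalt the enzyme first if it is stored in glycerol, since that could support growth by itself.

Filter-sterilise the oligos and start at 0.1 to 0.2% carbohydrate, with undigested and enzyme-only controls. If the yield is poor, mild acid hydrolysis is a fallback, although it gives messier products and can remove sulfate.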